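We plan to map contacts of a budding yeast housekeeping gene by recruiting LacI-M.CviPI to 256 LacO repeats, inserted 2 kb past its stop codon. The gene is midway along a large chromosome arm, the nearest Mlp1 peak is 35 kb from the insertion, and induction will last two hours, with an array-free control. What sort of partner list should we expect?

Your enzyme reports from one spot on a chromosome, so I first asked whether that spot is held still. A probe fastened close to a fixed structure can reach only a little of its surroundings. That is probably why arrays within about 3 kb of a nuclear pore attachment site find several-fold fewer distant contacts than arrays 6–9 kb away.

But a short tether needs a nearby anchor. Your 2 kb is only the distance to a stop codon. The nearest pore attachment, marked by Mlp1, is 35 kb off, and the centromere and telomere are remote.

Expect a list that can include pore-associated regions, with more of its partners away from pore sites than a viewpoint nearer a pore would give. The exact count depends on the locus. Keep the insertion where it is, and call gains over your control as usual.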